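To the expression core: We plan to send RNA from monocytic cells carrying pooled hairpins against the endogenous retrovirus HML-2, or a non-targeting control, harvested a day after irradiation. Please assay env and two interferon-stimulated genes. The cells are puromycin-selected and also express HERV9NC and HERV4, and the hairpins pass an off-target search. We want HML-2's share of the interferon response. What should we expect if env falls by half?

Thanks for the details. Your estimate rests on one intervention changing only its nominal target. When related processes feed one readout, an intervention may move several, and the readout reports them together. For instance, high doses of an inhibitor of the cell-cycle enzyme CDK4 can make proliferation proteins rebound, probably because related enzymes are inhibited too.

Your interferon genes may well drop, but other retroviral families can also supply stimulating RNA. If they decline, the drop will exaggerate HML-2's direct share.

Be prepared for that, because HML-2 knockdown can lower distant families despite a clean search. Weakened interferon or NF-κB feedback on their promoters is one possible reason, though the evidence is limited. Please send each hairpin's samples separately, both resting and irradiated. We'll run HERV9NC, HERV4 and about three other expressed families beside env, with no-reverse-transcriptase controls. We'll call a family spared only if its confidence interval excludes a meaningful drop. If others fall, report the interferon change as following a reduction in several families.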